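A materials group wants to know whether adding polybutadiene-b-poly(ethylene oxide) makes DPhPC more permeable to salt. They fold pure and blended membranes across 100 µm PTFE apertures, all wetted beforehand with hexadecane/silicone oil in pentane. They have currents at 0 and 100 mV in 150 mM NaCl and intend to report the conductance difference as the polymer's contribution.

Repeat both measurements on silicone-free films and chambers, pretreating with 4% v/v hexadecane in pentane and drying for two minutes. The reason follows from what the amplifier measures.

The steady current is I(V) = I(0) + GV, so G = [I(V) − I(0)]/V. This includes every route across the partition. For composition m and oil o, write

G(m, o) = B(m) + L(m, o),

where B is the material's own conductance and L is any additional leak. The proposed subtraction gives

ΔG = ΔB + L(blend, o) − L(DPhPC, o).

Sharing an oil cancels the leak terms only if both membranes seal equally well on it. DPhPC seals with either pretreatment, whereas the blend is reported to leak with silicone oil. That leak would be counted as permeability. Hexadecane alone suits both, although the remaining G is still only an upper bound on B.

No numerical correction is available, because the evidence is qualitative and limited to one short copolymer. Check yours with several independent membranes in all four composition and oil pairings, excluding oil plugs by capacitance.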